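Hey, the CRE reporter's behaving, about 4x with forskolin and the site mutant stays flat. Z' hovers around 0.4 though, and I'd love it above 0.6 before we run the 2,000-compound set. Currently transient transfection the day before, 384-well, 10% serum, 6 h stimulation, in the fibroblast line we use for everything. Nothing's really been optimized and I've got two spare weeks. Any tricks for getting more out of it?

I'd start by transfecting in bulk, then pooling and dispensing the cells, because well-to-well transfection differences are a common Z' killer. Better still, freeze one large transfected batch for the whole screen. Two weeks is too short for a dependable stable line.

Next, lower the baseline by dropping to 0.5 to 1% serum overnight. In week one, cross that with 5,000 versus 10,000 cells per well and 3, 4 and 6 hours of stimulation, and run a forskolin curve up to about 30 µM. Around 100 µM IBMX may widen the window, but keep it only if Z' improves, and omit it if you want to find phosphodiesterase inhibitors. For an inhibitor screen, optimize at roughly EC80 forskolin.

Your control wells will tell you where to push. At fourfold, 10% CVs give a Z' of 0.5, and you need under 8% to beat 0.6. For scatter, use an add-and-read glow reagent, equilibrate plates to room temperature before reading and match DMSO throughout. For edge effects, rest freshly seeded plates on the bench for 30 minutes and skip the outer wells.

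Spend week two running half-stimulated, half-vehicle plates on three separate days. If you're still short, HEK293 cells usually give a much bigger window, provided the biology allows. Otherwise, screen in duplicate, which is only about 14 plates.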